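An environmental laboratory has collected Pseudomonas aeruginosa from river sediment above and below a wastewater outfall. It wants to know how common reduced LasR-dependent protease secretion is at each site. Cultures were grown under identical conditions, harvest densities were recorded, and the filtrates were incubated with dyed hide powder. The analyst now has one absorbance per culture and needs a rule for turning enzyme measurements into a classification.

Within an assay's linear range, the signal is approximately S = R + U, where R is digestion that depends on LasR and U is everything else. Losing LasR leaves the fraction U/(R + U). Both terms depend on substrate and strain, so a large drop in a reference pair guarantees nothing about another isolate.

Hide digestion can indeed stay high in lasR mutants, although a large U is only an untested explanation. The rule therefore needs substrates dominated by R. Casein reports AprA, LasB and protease IV, while elastin chiefly reports LasB. Expect mutants to lose roughly two-thirds or more on each.

Because signal also depends on culture density, first dilute filtrates to one OD600 equivalent. Measure milk agar clearing and Elastin-Congo Red A495, then convert both through wild-type dilution curves. Set thresholds between proficient and deficient controls. Classify an isolate as reduced when both values are low, irrespective of hide, and intact when both are retained. Retest the rest.

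Support comes from few backgrounds, so check river isolates against lasR sequence and 3-oxo-C12-homoserine lactone levels.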